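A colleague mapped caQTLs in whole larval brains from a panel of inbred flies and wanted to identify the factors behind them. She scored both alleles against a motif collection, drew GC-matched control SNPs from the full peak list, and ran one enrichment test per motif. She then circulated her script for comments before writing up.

This design favors factors active throughout the brain. A glial factor affects few peaks, and its signal drowns among unrelated caQTLs and idle motif matches, however well GC is matched.

She should keep this run and add one per cell type, defining accessible regions from an independent single-cell ATAC atlas of same-stage brains. Both her caQTLs and her tested, non-associated controls must lie within the set being examined, or ordinary glial sequence composition could pass for disruption. She can then apply Fisher's exact test to altered versus unaltered counts, correcting over all motifs and sets.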